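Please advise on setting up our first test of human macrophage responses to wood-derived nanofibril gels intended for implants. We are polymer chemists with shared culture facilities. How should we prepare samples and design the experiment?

Make clean samples first, because endotoxin and β-glucan can mimic a material response. Wash with endotoxin-free water, autoclave, recheck rheology and equilibrate in medium. Test endotoxin using glucan-blocking buffer and spike recovery, aiming below 0.1 EU/mL in culture.

Compare surface groups at similar substitution, adjusting solids to match storage modulus at 37°C. Charge alone won't predict the response: phosphorylated fibrils can induce the macrophage marker CD206 in monocytes far more than carboxylated or sulfated ones.

Ask an experienced colleague to differentiate monocytes from three donors for seven days in RPMI, 10% serum and 50 ng/mL M-CSF. Seed 50,000 cells per well onto thin gel layers in 96-well plates, in triplicate. Include plastic, unmodified gel, cell-free gel and 10 ng/mL LPS controls, plus gel with LPS to reveal suppression or cytokine adsorption.

Measure viability, TNF, IL-6, IL-1β and IL-10 at 24 and 72 hours, treating donors as your replicates. To check CD206 induction, embed undifferentiated monocytes for six days without cytokines. Avoid calcofluor or similar blue stains when imaging cells, since the cellulose will dominate.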